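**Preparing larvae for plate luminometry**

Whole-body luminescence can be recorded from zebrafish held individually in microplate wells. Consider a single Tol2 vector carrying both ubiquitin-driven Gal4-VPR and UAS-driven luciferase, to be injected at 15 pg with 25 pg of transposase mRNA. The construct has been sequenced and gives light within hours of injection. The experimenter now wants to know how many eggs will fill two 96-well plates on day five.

No practical number is likely to suffice, because sustained, ubiquitous Gal4-VPR at this dose kills nearly all embryos. Rebuild the vector with QF-VPR and QUAS, which most embryos tolerate. The activation domain is identical, implicating Gal4's DNA-binding domain. If Gal4 must stay, test inducible expression or much lower doses.

Thresholds vary, so pilot 1, 3, 7.5 and 15 pg with transposase through day five. Divide 192 by the fraction of injected embryos that end up healthy and luminescent, and add a margin. A fraction near zero calls for another redesign.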